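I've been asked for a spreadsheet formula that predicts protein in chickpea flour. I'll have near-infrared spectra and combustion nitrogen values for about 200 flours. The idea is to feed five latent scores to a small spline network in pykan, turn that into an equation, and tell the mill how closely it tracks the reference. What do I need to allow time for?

I need time for reruns. On tahini, pykan 0.2.8 can produce excellent or useless equations from one seed despite an unchanged network score, so I'll check chickpea with ten seeds, running three about six times each, my reported seed included. I'll save every equation immediately, score its validation accuracy and agreement with its network, and record failures and both spreads separately. If repeats match, I can say they reproduced here. If they scatter, I'll warn against regenerating the formula. Either way, the mill gets the saved equation that validates best.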